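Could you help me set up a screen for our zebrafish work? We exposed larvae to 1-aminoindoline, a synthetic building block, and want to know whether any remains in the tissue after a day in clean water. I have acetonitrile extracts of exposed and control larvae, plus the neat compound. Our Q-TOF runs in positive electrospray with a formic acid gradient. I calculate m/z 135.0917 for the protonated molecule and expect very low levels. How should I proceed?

Give m/z 133.0760 the same attention as 135.0917. N-aminoindolines readily lose two hydrogens, possibly in the source or in solution, and can appear mainly as [M+H−2H]⁺, which is [M+H]⁺ minus 2.01565. A narrow trace at your calculated mass could make larvae that still contain the compound look clear.

The methylated relative, indapamide impurity C, is best sought at 147.0917, with 149.1073 as weak support. Evidence beyond that compound is lacking, so let your standard decide between your two candidates.

1. Dissolve the neat compound on the day of analysis and record a full scan at low collision energy.

2. Draw separate chromatograms for 133.0760 and 135.0917. Begin at ±0.003 Da and adjust to the mass accuracy you measure.

3. Spike control larval extract near the levels you expect. Adopt whichever ion gives the best reproducible signal-to-noise ratio, and do not insist on seeing the weaker one near the detection limit.

4. Assign peaks by retention time. Protonated 1-aminoindole, an oxidation product that your extracts might contain, has exactly the same formula as the 133.0760 ion, so resolution cannot help. Inject it as a second standard if you can obtain it. Two traces that coelute with the same shape suggest oxidation after the column, while a peak elsewhere suggests another compound in the extract.

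5. Follow the response and ion ratio across spike levels, between solvent and tissue extract, and from the first injection to the last. A changing degree of oxidation could otherwise pass for a change in residue.

6. If exposed larvae show no amine, look for further oxidation products, including [M+H−4H]⁺ at 131.0604. The compound may have been transformed, so its absence alone does not show that the larvae excreted it.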